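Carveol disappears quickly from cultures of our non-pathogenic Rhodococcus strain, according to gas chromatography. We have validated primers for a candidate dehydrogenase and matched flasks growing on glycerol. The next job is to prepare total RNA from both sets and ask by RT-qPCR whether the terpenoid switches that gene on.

Usable RNA requires breaking the wall while sparing the molecules inside. Steel beads usually fail that requirement, probably because impacts also shear RNA. Yet beneath its wax, Rhodococcus depends on peptidoglycan, which lysozyme cleaves without force. It follows that the task is to supply enough enzyme and time: 40 mg/mL, at 37 °C, for one hour, using 100 µL per 10 mg of wet cells and no detergent. The released RNA must then be recovered whole. A silica column kit does this dependably, while TRIzol after lysozyme mostly fails. Verify your strain's RNA on a gel.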